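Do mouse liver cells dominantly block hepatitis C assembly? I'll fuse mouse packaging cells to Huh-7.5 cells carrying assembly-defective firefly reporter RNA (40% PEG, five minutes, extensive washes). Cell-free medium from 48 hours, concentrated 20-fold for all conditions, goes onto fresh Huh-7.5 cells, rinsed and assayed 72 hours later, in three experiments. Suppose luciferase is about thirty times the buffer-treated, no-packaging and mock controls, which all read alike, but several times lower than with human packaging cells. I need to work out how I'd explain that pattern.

Your two comparisons carry different weight, so I would take them separately. Against the negative controls, the concern is that PEG damage could release luciferase or reporter RNA, which you would then concentrate and transfer. That would have to supply nearly all of a thirtyfold signal. However, the PEG-treated no-packaging control should suffer similar damage, receives the same concentration step and reads like mock. With rinsing and a 72-hour delay as well, carryover is very unlikely. The buffer control also shows that co-culture alone is insufficient, so the signal needs both fusion and packaging proteins.

Against the human packaging cells, much more differs than species. The same PEG treatment need not produce the same number of heterokaryons, and the lines may differ in survival, packaging protein expression and supply of host factors such as apolipoprotein E. Those differences don't cancel in the ratio. Twofold shortfalls in both fusion and expression could give roughly a fourfold gap, which is entirely plausible. The gap alone therefore cannot establish a mouse inhibitor.

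Could an inhibitor simply have been diluted or overwhelmed in the fused cells? A weak or saturable one could, but every productive heterokaryon must have received mouse cell contents, because that is where the packaging proteins come from. A potent dominant block should have held the signal near background.

I would explain the pattern as fusion-dependent trans-complementation: the mouse–human heterokaryons assemble and release infectious particles, so these mouse cells do not impose a dominant block on assembly. The lower yield is compatible with ordinary differences in fusion or expression, although partial inhibition isn't excluded. To interpret that gap, you would need to normalise to heterokaryon numbers and packaging protein levels. The result also doesn't show that mouse cells can assemble virus unaided, since the Huh-7.5 partner may supply factors they lack.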